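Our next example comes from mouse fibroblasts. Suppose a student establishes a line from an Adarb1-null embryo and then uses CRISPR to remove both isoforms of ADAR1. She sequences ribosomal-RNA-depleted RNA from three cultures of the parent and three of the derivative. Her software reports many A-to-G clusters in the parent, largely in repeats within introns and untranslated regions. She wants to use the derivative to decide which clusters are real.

Before trusting a negative control, ask whether anything in it can still produce the signal. An ADAR1 knockout misleads us when ADAR2 remains, because ADAR2 can sustain substantial repeat editing, particularly in introns. Now look at the embryo's genotype. Adarb1 is the gene for ADAR2, so that enzyme was missing from the start. Her derivative is a sound negative control, and the ordinary comparison is right.

First, she pools the parental replicates to discover clusters. She merges regions with the same mismatch type that lie within 100 nucleotides, and initially asks for five sites in each cluster. If her analysis ignores strand, she counts T-to-C along with A-to-G. Real isolated sites will fail this filter and need their own assessment.

Second, she sends C-to-T and G-to-A mismatches through identical steps. These tell her how much noise gets through.

Third, she returns to the same regions in both lines and computes E, the number of G reads divided by A plus G reads at reference adenosines. A region with too few reads in either line cannot be judged.

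Fourth, she calculates 1 − E(derivative)/E(parent). At 0.85 or above, she accepts the cluster. If the signal is essentially unchanged, she calls it false, with a genomic variant or misalignment as the likely source. Partial reductions stay ambiguous.

Fifth, she adjusts her thresholds until the control transitions account for only a few percent of what she keeps.

Finally, she runs discovery on the derivative alone, since the accepted clusters were chosen for lacking signal there. Published accounts of editing after ADAR1 loss are mixed, and you should always check your own background. She expects editing-type clusters to show no excess over the controls. She can then report the accepted clusters as ADAR1 editing in this line, using only the six libraries she already has.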